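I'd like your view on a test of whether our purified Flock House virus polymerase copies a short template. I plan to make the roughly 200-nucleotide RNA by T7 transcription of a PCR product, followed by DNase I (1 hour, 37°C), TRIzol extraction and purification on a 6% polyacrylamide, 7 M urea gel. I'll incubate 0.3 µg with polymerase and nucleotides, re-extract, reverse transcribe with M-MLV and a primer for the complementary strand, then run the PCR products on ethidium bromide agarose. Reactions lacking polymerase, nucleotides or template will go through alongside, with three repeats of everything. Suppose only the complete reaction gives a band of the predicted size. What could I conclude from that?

I'll begin with the amounts. Roughly 0.3 µg of a 200-nucleotide RNA is 4.5 pmol, or 3 × 10^12 molecules, while PCR can detect tens to hundreds. Even after DNase, TRIzol and a gel, some template DNA could survive, especially as its strands are close to the RNA's size. But that DNA would enter the no-polymerase and no-nucleotide tubes equally and amplify there too. With those blank in all three repeats, it doesn't explain the band.

The same abundance makes me consider false strand detection. T7 polymerase can make some complementary RNA, and the input RNA can prime its own reverse transcription. Even one event per billion molecules would give thousands of copies. Again, though, both controls contain the same RNA and would expose this. To escape them, the enzyme would have to alter the input in a nucleotide-dependent way, perhaps by adding a tail that improves self-priming. That is possible, but going from undetectable to a consistent band this way seems less likely than copying. Omitting the reverse-transcription primer from a complete sample would check it.

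Finally, endpoint PCR saturates, so copying a millionth of the input, a few million molecules, could look as bright as copying most of it.

I would conclude that the polymerase preparation makes complementary RNA spanning the amplified region, in a template- and nucleotide-dependent reaction. The band wouldn't tell me the yield, whether copying reaches beyond the primer sites, or whether initiation is de novo or by fold-back. Sequencing would confirm its identity, and an inactive mutant would firmly assign the activity to the viral active site.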